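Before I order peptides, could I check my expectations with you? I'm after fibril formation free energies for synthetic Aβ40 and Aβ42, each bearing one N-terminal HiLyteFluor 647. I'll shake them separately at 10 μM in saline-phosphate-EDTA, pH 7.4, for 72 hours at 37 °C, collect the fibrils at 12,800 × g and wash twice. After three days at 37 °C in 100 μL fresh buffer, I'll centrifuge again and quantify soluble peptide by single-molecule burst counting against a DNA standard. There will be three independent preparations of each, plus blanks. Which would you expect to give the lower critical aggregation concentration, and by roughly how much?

I start from Aβ42's two extra hydrophobic residues, which add buried contacts and should leave less monomer in equilibrium with its fibrils. Its much faster nucleation needn't imply an equally large solubility gap.

Could the dye erase that difference? It is bulky and charged, and every peptide carries one, so it may shift absolute stability. But it sits on the relatively flexible N-terminus, away from the C-terminal packing that distinguishes the two peptides. To cancel a threefold gap, it would have to penalize Aβ42 by about 3 kJ/mol more than Aβ40. I'd expect most of its effect to be shared.

Then I check whether the fibrils run out or equilibrate too slowly. Each 100 μL of starting mixture holds 1 nmol, whereas bringing 100 μL of fresh buffer to roughly 100 nM takes 10 pmol. Even 10% recovery leaves a tenfold excess. With roughly 0.1 to 1 nM fibril ends and elongation constants around 100,000 to a million per molar per second, relaxation takes minutes to about a day, so three days should suffice.

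Finally, I consider the counting. Bursts overlap above a few hundred picomolar, so the supernatant needs roughly a thousandfold dilution in low-binding vessels. Small fragments can survive 12,800 × g, but they should give rare, bright bursts that barely affect the monomer count.

I expect Aβ42 to have the lower critical concentration, by roughly threefold, with twofold to fivefold quite plausible. My rough guess is a few tens of nanomolar against 100 to a few hundred nanomolar for Aβ40. Using ΔG° = RT ln(c/1 M), 50 and 150 nM would give about −43 and −40.5 kJ/mol at 37 °C, favoring labelled Aβ42 fibrils by about 3 kJ/mol. I'd go ahead and order.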